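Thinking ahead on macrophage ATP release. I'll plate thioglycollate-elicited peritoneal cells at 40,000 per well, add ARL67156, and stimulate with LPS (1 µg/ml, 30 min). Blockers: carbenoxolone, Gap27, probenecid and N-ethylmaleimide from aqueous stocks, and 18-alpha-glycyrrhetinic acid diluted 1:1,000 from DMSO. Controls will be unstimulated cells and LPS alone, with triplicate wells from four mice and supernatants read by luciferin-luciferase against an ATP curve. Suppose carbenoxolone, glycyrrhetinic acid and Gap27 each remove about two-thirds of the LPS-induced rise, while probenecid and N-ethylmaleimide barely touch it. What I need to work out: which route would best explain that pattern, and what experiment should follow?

Let's start with the light. Luciferase reports ATP in the supernatant, and with ARL67156 slowing breakdown, that mainly reflects release. If no channel were involved and ATP simply leaked from damaged cells, we wouldn't expect this selective inhibition. Could the blockers just dim the reaction? We'd need two related triterpenoids and an unrelated peptide each to suppress it by a similar large amount. That is unlikely, and spiking ATP standards with each would check it easily.

Then we have DMSO, which lacks its own control. It would need to remove most of the LPS response at just 0.1% to explain the glycyrrhetinic acid result, which is improbable over so short an exposure. More decisively, carbenoxolone and Gap27 give the same reduction from aqueous stocks, so solvent cannot explain the pattern.

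Now we can compare targets. Carbenoxolone and glycyrrhetinic acid inhibit connexin channels but aren't selective. Gap27 points towards connexin 43, while probenecid's lack of effect argues against pannexin 1, and N-ethylmaleimide's argues against vesicular exocytosis. Because the ATP reaches the medium, we need hemichannels, since complete gap junctions only connect cells.

Our best explanation is therefore release through connexin hemichannels, most likely connexin 43, accounting for roughly two-thirds of the rise. Next we should repeat the assay in macrophages with connexin 43 conditionally deleted, alongside littermate controls, including matched vehicle and an LDH leakage measurement. We'd expect the LPS-induced rise to fall by about two-thirds and Gap27 to have little further effect.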